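# Separating the edge rim from tension gradients in Flipper-TR images

In confocal Flipper-TR images of the basal membrane of cells on coated glass, the outer 1–2 µm shows a high-lifetime rim, even at retracting edges and after actin arrest. Subtracting interior from edge lifetime can therefore exaggerate a protrusion-driven tension gradient, or suggest one where none exists.

The gradient produced by actin-driven protrusion is much longer. In polarized U2OS and RPE1 cells, lifetime falls linearly over more than 10 µm from the front, but reaches baseline within a few micrometres of the rear. Slower cells need not flatten at the rear. Non-polarized cells lack a distinct rear profile, so subtracting one edge from another can hide a real gradient. In ring-micropatterned HeLa cells, lifetime instead rises inward, toward protrusions over the non-adhesive centre.

On glass, upper membrane reads about a quarter of a nanosecond higher than basal membrane, comparable to the whole gradient. The rim may be unbound membrane caught in the optical slice, but this has not been shown. It could instead reflect local packing or tension, in which case excluding it still isolates the long gradient but discards real signal.

Label with 1 µM Flipper-TR for at least 10 minutes in serum-free medium. Image at 37 °C, exciting at 485 nm and 20 MHz and collecting 10–50 photons per pixel at 600/50 nm. Weight each pixel's mean arrival time τ by its photon count n, averaging as Σ(nτ)/Σn. Space frames 10 minutes apart, because illumination can arrest protrusion. Classify edges as protruding or retracting using a 0.2 µm/min threshold.

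Plot lifetime against distance from both edge types. If there is no rim, keep the edge pixels. If both have rims and only the protruding profile keeps falling, measure beyond the rim. If both keep falling, try actin-arrested cells as the reference. If you cannot check, report the outer 3 µm separately from the interior.

To measure beyond the rim, first try fitting a line from 2–3 µm to 10–12 µm inward, adjusting this untested window to your profiles. For polarized cells, a workable alternative is comparing front and rear 60° sectors, each 10 µm deep and chosen by cell shape, though the rims cancel only if similar.

For the arrested reference, apply 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide for 30 minutes. Subtracting the average arrested map is workable for identically micropatterned cells, though some rim may remain. It is not established for freely migrating cells.

The upper–basal offset also occurs on rigid PDMS, while hydrogels show little or none. Whether the rim occurs on hydrogels, in 3D matrices or in tissues is not established. There, let your profiles decide whether to exclude edge pixels.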